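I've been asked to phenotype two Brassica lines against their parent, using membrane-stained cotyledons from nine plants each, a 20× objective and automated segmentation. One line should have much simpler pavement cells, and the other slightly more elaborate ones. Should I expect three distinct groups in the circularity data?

Some objects may drop out before measurement, for reasons tied to what I'm measuring. Groups then lose unequal shares, distorting their difference. In worm extracts, a clearing spin can discard more of a protein in one genotype, faking a change in abundance.

My equivalent is failed segmentation. In Arabidopsis it can hide increased lobing, probably by dropping large, highly lobed cells. I suspect, without knowing for Brassica, that I could see just two groups, with the elaborate line wrongly merged with its parent.

Any such overlap needs testing on independently selected cells. Working blind, I'll outline every complete, in-focus cell crossing each field's diagonal, at least 60 per line, and repeat with another sowing. If the software's omissions are disproportionately lobed, I'll compare lines using my own outlines, with plants as replicates.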